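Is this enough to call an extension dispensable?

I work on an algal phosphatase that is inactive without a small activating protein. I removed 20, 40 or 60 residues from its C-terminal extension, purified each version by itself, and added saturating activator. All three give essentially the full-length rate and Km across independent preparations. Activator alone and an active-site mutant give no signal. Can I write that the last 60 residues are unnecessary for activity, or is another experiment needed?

Yes, you can write that, provided you add "in vitro".

The result to be wary of in this kind of experiment is a truncation that loses activity. Some activators seem also to protect their enzyme from aggregation, and a shortened enzyme produced without that protection may never recover. It then looks as though an essential piece has been removed. In that situation you would co-express the truncation with the activator before drawing a conclusion, even if it bound normally and full length behaved well.

Your shortest construct already works as well as full length after mixing. It evidently tolerates being made alone, so you have no missing activity to explain and no reason to reclone for co-expression. Your two negative controls also address the main source of a false positive, which is a contaminating phosphatase.

Report the initial rates per enzyme as fractions of the full-length value, give the kinetic constants with their uncertainties, and state that the activator was saturating. Leave open whether the extension affects activator affinity or does something in the alga, since these assays test neither.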